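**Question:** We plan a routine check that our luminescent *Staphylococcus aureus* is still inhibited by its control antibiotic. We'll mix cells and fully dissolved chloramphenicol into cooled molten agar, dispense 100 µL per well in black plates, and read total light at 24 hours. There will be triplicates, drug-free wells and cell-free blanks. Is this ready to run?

**Best answer:** Cells set in a gel raise the question of access, because sheltered material can seem to withstand a treatment it never received. Bacterial curli fibres in gut tissue can survive an acid step that normally dismantles them, possibly because debris protects them. Likewise, a reporter overlaid on an antibiotic-producing colony can keep a glowing rim that masks inhibition, probably through poor diffusion, which is why such screens use broth.

That requires the drug to start in one place and travel to another. Yours is mixed throughout before the agar sets, so cells at the wall get the same dose as those in the middle. Run it as written, and compare the treated wells with your two controls.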